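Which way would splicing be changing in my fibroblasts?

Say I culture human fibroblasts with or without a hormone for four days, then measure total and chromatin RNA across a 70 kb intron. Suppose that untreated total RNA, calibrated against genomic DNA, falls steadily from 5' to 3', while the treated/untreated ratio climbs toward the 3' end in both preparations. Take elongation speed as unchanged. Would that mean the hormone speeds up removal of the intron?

The signal at any point in an intron reflects how long that piece of RNA exists. The 5' end is made first and waits longest for splicing, while the 3' end lasts longest during 5'-to-3' degradation of the excised lariat. Together these give:

S(x) = F[(L − x)/v + 1/ks + fx/kd].

In this expression, x is position along length L, F is initiation, v elongation, ks splicing, kd lariat degradation, and f the share of lariats sampled.

Your falling control is the deciding observation. It implies kd > v, as is typical of long human introns, so the two gradients are unlikely to cancel and hide a change on chromatin. Slower splicing adds the same waiting time everywhere, which raises the weak 3' signal proportionally most. With both speeds unchanged, your climbing ratio therefore means slower splicing. Reading the rise as faster processing would get the direction backward.

To size the change, fit both ratios together, with f = 1 for total RNA. Compare chromatin f fixed at zero, f fitted, and kd allowed to vary. Also calculate spliced/unspliced × measured mRNA decay rate in each condition. If that falls along with ks, report that the hormone slows splicing.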